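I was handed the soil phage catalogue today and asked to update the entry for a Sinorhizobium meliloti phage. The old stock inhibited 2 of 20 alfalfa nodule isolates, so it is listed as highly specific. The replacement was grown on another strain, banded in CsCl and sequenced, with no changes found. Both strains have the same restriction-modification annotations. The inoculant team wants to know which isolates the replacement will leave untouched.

Can I copy the old entry? No, because the producing strain changed. That can alter a spot range severalfold, so two positives could conceivably become fourteen. I only know of thin evidence for that size of jump, and it is from Vibrio, so I need plates.

The paperwork doesn't rescue me. Banding removes soluble material, ordinary sequencing reads base order, and annotation lists genes. None reveals how each host methylated the phage DNA.

I'll grow one purified plaque on both strains, equalise the titres and run triplicate spots together, marking each clear, turbid or absent. For overlap I'll use Dice, 2c/(a+b), where a and b are each stock's positives and c is the number shared.

If they disagree, I'll retest after banding and check the sequences for mutations and stray prophages. I'll also need dilution titres relative to one reference strain, since clearing needn't mean replication. Swapping hosts will test reversibility, and I won't write "methylation" without comparing native DNA.

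For now, the replacement gets its own entry, naming its host and marked "range untested".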